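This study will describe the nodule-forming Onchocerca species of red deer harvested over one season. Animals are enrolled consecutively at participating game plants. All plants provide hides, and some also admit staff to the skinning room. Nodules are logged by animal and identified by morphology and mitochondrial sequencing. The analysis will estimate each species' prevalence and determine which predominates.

Species composition will be estimated only from deer whose inner hide and untrimmed carcass fascia, including back and thighs, were both searched. This restriction is necessary because O. jakutensis nodules follow the hide, while O. flexuosa nodules largely remain over the back muscles. Pooling all animals would exaggerate the share of O. jakutensis.

Hide-only animals will contribute solely to O. jakutensis nodule prevalence. They will be coded as unexamined for O. flexuosa, with no upper limit calculated. Because evidence across skinning techniques is scant, we will tabulate species by surface for each plant.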